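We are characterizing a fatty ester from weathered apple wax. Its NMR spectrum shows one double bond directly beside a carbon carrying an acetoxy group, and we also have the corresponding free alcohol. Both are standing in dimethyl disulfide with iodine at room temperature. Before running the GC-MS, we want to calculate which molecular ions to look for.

Start from acetate mass M. Ordinary addition predicts M + 94, but allylic acetate mostly leaves, probably forming a cation that accepts methylthio at either end. Two isomeric alkenes result, each weighing M − 59 + 47 = M − 12. Search there first. Further addition gives tris(methylthio) products at M + 82, but these remain minor even after four days.

The free alcohol mainly adds normally, so search 94 above its own mass. Acid hydrolysis destroys that adduct, again leaving mostly the mono(methylthio) pair, which locates only the three-carbon allylic unit.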